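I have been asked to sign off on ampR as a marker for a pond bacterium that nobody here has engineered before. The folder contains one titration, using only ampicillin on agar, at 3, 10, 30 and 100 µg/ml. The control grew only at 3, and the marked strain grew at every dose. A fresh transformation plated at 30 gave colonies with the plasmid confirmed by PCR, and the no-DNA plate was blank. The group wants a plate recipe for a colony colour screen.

Do I need more than one drug and these wide steps? I would if I were about to reject the gene, because a marker that fails on ampicillin agar can still work with carbenicillin, in broth, or between the doses tested. Here, though, the control stops by 10 µg/ml and the marked strain still grows at 100. That is clean selection, and the fresh transformants show that it holds for single cells. Further screening would not change the decision. I will approve ampR for these plates and specify 30 µg/ml ampicillin.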